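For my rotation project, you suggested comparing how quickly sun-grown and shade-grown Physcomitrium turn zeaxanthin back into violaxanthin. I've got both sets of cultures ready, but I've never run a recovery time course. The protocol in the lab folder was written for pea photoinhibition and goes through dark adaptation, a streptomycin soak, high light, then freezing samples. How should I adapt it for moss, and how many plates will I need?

Keep the dark adaptation, high light and freezing, drop the streptomycin soak, and add a dim recovery period. Blocking repair isn't needed for your question. Streptomycin can also slow the conversion you want to measure in plants such as pea, even under mild stress with no extra drop in Fv/Fm, and it might do the same in moss.

Dark adapt overnight, then try 30 to 60 minutes at 500 to 800 µmol photons m⁻² s⁻¹. Keep the moss on moist agar at growth temperature, as it dries and heats easily. Recover at 10 to 20 µmol. Sample before and after high light, then at 15, 30, 60, 120 and 240 minutes. Blot about 30 to 50 mg, freeze it immediately in liquid nitrogen and store at −80 °C.

Plan on ten plates, with four replicates and one pilot per growth condition. That gives 56 main samples, provided each plate yields seven portions. If growth is sparse, pool two plates per replicate. Divide the tissue beforehand, ideally on cellophane, so sampling takes seconds.

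Use the pilot to check that both sets make plenty of zeaxanthin, and reduce the light if shade cultures fall below an Fv/Fm of about 0.6. Express zeaxanthin as a fraction of violaxanthin plus antheraxanthin plus zeaxanthin, and compare fitted decay constants, since starting levels will probably differ.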